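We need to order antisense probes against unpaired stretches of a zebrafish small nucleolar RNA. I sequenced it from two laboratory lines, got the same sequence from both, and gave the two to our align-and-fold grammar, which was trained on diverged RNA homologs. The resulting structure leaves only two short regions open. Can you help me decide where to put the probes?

Choosing sites from that structure could rule out good targets, because some stems may be spurious. Your grammar may have learned to take conservation as a sign of pairing, and your two sequences agree everywhere. Relative to single-sequence folding, expect no additional true pairs and a lower proportion of correct calls, possibly by around ten points, although evidence across models is thin. Refold with a homolog of about 55–80% identity or, failing that, a single-sequence grammar. Check which regions open up, and choose candidate probes from the new structure's unpaired stretches.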